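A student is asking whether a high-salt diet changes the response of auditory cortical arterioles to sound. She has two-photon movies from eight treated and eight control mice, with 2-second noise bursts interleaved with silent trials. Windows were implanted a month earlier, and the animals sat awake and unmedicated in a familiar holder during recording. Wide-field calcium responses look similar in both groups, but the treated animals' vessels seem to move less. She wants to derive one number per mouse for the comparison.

These mice were awake and unmedicated, which settles how to read weak vessel responses beside healthy calcium signals. That pairing would be worrying under chlorprothixene, which can nearly abolish arteriolar dilation while leaving wide-field activity looking normal. Mice that cannot be awake are better kept on about 1% isoflurane without it, which delays but preserves dilation, with blunting reported above roughly 1.5%. Here no drug was acting, so the ordinary calculation applies.

Sound activates neurons, local signals relax smooth muscle, and the vessel widens from its resting diameter B by a fraction f(t). The diameter measured on one trial is therefore

D(t) = B × [1 + f(t)] + e(t),

where e(t) contains spontaneous fluctuations and measurement noise. Because e(t) is not locked to the sound, averaging aligned trials shrinks it towards zero. The average before the sound estimates B, and its peak P estimates B × (1 + peak f). Rearranging gives

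percent dilation = 100 × (P − B) / B.

To apply this, she should proceed as follows.

1. Select arterioles within the responsive cortex, excluding veins.
2. Match diameter and depth between diets, since deeper segments tend to respond earlier.
3. Discard trials with movement artefacts, and average the remainder for each vessel.
4. Fix one peak window from awake traces and calculate percent dilation, noting baseline diameter, onset time and peak time.
5. Average the vessels within each mouse, and compare the diets with mice as the replicates.

Published findings on these drugs are mixed, and any preparation needs its own check, so she should process the silent trials identically and confirm that control dilation clearly exceeds them. If it does, a reliably smaller response in the treated mice can be read as an effect of the diet. Her recording protocol needs no change.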